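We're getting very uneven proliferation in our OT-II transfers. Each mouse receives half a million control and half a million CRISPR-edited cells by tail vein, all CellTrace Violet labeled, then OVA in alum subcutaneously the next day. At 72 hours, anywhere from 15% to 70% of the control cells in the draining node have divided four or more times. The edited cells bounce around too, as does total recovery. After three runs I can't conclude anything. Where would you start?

I'd start with the immunization. Since both populations fluctuate, the likeliest cause is uneven antigen delivery to the node. Alum settles quickly, and subcutaneous depots drain unpredictably. Adsorb the OVA for 30 minutes with mixing, resuspend before loading each dose, and have one person inject 10 to 20 micrograms in 20 microliters at the hock, if your protocol allows. Harvest the popliteal node consistently, checking the inguinal separately.

Next come partial tail vein injections, which affect recovery more than division. Warm the mice, remix the cells between injections and record any blebs. A million OT-II cells also compete for antigen, so drop to about 100,000 of each.

To separate these, run five mice with control cells plus one unimmunized recipient, using counting beads. Few donor cells in both spleen and nodes suggests a poor transfer, whereas normal splenic numbers with little nodal division points to antigen delivery. If it stays noisy, try intravenous OVA with LPS and read the spleen.

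Your three runs may still be usable. Compare edited with control cells within each mouse, normalizing their ratio to the input, because shared variation should largely cancel. If that ratio also jumps around, check editing efficiency and viability between preps, and make sure controls get the same electroporation and rest. A consistent gap could partly reflect competition changing the controls' division, so before attributing it to the edited cells, compare each population with its counterpart in parallel control:control transfers.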